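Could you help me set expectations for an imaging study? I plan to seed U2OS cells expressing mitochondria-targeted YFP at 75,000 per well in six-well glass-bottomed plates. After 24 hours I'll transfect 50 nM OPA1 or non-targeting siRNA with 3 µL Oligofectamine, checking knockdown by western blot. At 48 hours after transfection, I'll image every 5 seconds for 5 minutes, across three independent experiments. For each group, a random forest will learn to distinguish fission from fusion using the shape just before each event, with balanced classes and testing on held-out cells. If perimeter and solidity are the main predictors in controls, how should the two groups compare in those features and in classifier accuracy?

OPA1 maintains cristae as well as fusing inner membranes, so knockdown can lower membrane potential and respiration, and it is fair to ask whether the classifier would simply learn what damage looks like. For that, damage would have to distinguish mitochondria about to divide from those about to fuse within the same group, because each forest is trained separately. Some overlap is possible, but strongly depolarised mitochondria rarely fuse and so contribute little to that class. Both groups share the transfection, and a partial knockdown at 48 hours generally leaves viable cells with some continuing fusion. Any mild impairment would also favour the fragmentation you already expect, so it shouldn't reverse the comparison.

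Expect OPA1-depleted mitochondria to be shorter and rounder, with smaller perimeters and higher solidity than the elongated, branched controls. Within each group, those about to divide should still tend to have larger perimeters and lower solidity, while those about to fuse should be smaller and more compact. Longer, more branched objects offer more places to divide, whatever the OPA1 level.

Perimeter and solidity should therefore remain useful predictors, with their decision thresholds shifted. I would expect held-out accuracy to be clearly above the 50% chance level in both groups and broadly comparable, perhaps somewhat lower after knockdown because the range of shapes narrows and there are fewer fusion events to train on. The exact gap will have to come from your data.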